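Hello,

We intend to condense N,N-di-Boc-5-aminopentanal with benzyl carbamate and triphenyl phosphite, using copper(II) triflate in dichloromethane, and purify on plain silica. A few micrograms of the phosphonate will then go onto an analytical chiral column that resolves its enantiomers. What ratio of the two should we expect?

Reply:

You have acid-sensitive protection alongside a Lewis acid, a pairing that can expose a group and divert material into side reactions. This aldehyde indeed gives 5% or less, possibly through loss of one Boc and cyclisation, which is why preparative work uses 5-azidopentanal.

However, that loss could affect your answer only by favouring one enantiomer. Your reactants, catalyst, solvent and silica are all achiral, so mirror-image products form and disappear at equal rates. A poor yield cannot shift their ratio, and you need only micrograms.

Expect 50:50. Run the condensation as planned, inject the purified phosphonate, and integrate the two peaks, whose areas should agree within the precision of your method.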